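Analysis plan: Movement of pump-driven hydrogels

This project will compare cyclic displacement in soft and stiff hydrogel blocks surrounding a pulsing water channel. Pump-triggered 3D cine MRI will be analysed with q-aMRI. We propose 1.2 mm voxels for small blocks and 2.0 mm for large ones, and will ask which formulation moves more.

Mixed resolutions could masquerade as a material difference. In human brains imaged by balanced steady-state free precession at 3T, q-aMRI estimates increase beyond about 1.8 mm despite matched processing. Whether gels behave likewise is not established.

We will therefore image one representative block twice at each size, alternating within one session. After matching matrix and physical smoothing, we will compare regional displacements in millimetres. Resolution differences clearly larger than repeat differences will indicate that voxel size matters and rule out pooling. Our default will be 1.2 mm and identical processing for every block.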